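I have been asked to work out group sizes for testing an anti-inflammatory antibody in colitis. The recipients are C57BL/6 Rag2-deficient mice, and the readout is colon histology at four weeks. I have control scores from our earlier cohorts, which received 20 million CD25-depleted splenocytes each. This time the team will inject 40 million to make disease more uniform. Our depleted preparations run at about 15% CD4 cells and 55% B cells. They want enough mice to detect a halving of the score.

Before I borrow those control scores, I need to know that the new controls will get sick. Multiplying viable cells by each fraction gives 6 million CD4 cells and 22 million B cells per mouse. Depletion also leaves CD25−Foxp3+ cells behind.

That combination can prevent colitis. About 6 million conventional CD4 cells, with 10 million B cells and residual Foxp3+ cells near 1% of CD4 cells, are enough to rebuild regulatory T cells, partly through conversion. Our old dose had identical proportions but supplied only 3 million CD4 cells, too few for protection. If the controls stay healthy, no group size will reveal a benefit from the antibody.

I will therefore calculate power for 20 million splenocytes and recommend keeping that dose. If the team needs more T cells, we should purify CD4 cells and establish new control scores.

The threshold rests on limited evidence and could differ here. Before anyone commits to 40 million, I want both doses piloted together, with blood Foxp3 staining on days 14 and 28 and histology on day 28.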